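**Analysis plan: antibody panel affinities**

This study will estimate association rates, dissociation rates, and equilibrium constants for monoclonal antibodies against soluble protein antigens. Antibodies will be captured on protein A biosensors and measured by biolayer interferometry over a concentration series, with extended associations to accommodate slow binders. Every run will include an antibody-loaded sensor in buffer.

Neither a level response nor a stable reference will be accepted as proof of equilibrium. Antigen-bound antibody sometimes sheds faster than free antibody, counterbalancing binding in a way that subtraction leaves uncorrected.

Each pair will first undergo up to two hours at its maximum antigen concentration, with equally loaded buffer and unrelated-protein controls. Antigen-specific raw decline exceeding the reference's will count as induced release, and those pairs will be measured by covalent immobilization. Remaining pairs will retain conventional referencing, with long-run estimates reported once covalent curves and constants agree.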